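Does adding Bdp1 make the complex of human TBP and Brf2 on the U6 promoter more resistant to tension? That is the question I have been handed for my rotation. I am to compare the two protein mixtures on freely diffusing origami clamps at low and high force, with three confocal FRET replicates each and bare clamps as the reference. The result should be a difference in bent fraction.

A small difference could easily depend on how I treat the space between the peaks. Both mixtures give extra density on these clamps at about 0.4–0.5, and the free promoter with protein doesn't. Bare clamps will look clean regardless, and a two-Gaussian fit would push those bursts into the populations I am comparing.

So my first addition is the labelled U6 duplex, alone and with each mixture, to confirm that the density needs origami in my hands.

Then I'll describe each normalised histogram from clamps with protein using low, middle and high Gaussians, taking high/(low + high) as the bent fraction. Giving the middle one a shared, fixed area is workable, but its constancy is an assumption. If Bdp1 changed it, I could mistake that for stabilisation. I'll therefore run the same replicates with that term dropped, locked and adjustable.

If the duplex lacks the density and the adjustable areas agree within replicate scatter, I'll lock it and report it as unassigned. I'll credit Bdp1 with an effect only if all three fits show one.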